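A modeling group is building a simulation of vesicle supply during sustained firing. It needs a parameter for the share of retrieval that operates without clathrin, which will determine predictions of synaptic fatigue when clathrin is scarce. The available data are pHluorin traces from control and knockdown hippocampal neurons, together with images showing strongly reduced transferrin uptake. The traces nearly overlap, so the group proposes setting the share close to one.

Let r be residual clathrin, measured as background-subtracted staining in transfected cells divided by that in untransfected neighbors. Let V be the initial decay slope of (F − baseline)/(peak − baseline), relative to control. A simple model with two additive routes gives

V(r) = a + (1 − a)g(r),

where a is the independent share and g is the relative activity of the dependent route. Thus V equals a only when g is zero.

Transferrin uptake follows a different curve, so its failure cannot establish that condition. At r near one quarter, uptake is largely lost while g can remain near one, making V near one whatever a is. Near one eighth, retrieval can collapse, even at physiological temperature. The proposed parameter could therefore greatly understate fatigue.

It follows that the group should sample daily from about 70% loss to at least 90%, plotting uptake and V against r. After checking any block by rescue and acid quenching, use the lowest V as a rough upper bound on a, remembering that prolonged depletion may have indirect effects. Laboratories disagree, so verify the curve in the preparation being modeled.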